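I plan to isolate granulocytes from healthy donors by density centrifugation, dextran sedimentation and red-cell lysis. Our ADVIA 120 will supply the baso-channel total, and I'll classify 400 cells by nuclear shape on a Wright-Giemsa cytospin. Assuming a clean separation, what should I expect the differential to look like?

Counting freshly isolated cells can mislead when identification rests on something they discharge under stress. These steps do make neutrophils release myeloperoxidase, so the ADVIA's peroxidase channel mistakes some for monocytes.

That error needs a classifier that reads the enzyme, and you have none in your plan. A neutrophil keeps its segmented nucleus after releasing granule contents, and your total also comes from nuclear measurements.

Expect overwhelmingly neutrophils, some eosinophils depending on the donor, and very few monocytes or lymphocytes. Any mononuclear cells that you see can be taken as real contaminants. Count the slide as planned, and multiply each fraction by the total to get your yields.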